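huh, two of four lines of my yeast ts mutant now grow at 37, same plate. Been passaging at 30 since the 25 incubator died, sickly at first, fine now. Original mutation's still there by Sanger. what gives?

You've most likely selected suppressors. Sickly growth means 30 was semipermissive, so anything that compensated could take over during passage. Sanger would still show the original mutation alongside a second change in the gene, a suppressor elsewhere or an extra chromosome copy. The two lines that still fail on the same plate argue against a temperature problem.

Go back to the freezer stock and keep it at 22 to 25. A bench with a steady temperature will do. Retire all four passaged lines, since the other two may have adapted as well, and recheck any important results from them. Spot tenfold dilutions beside the original stock and wild type at room temperature, 30 and 37, and check markers to exclude a mixed culture. If there's no stock, backcross a line that's still ts and recover clean ts segregants.

If you want the cause, freeze the two growers and sequence the whole gene from single colonies to look for an intragenic change. Then, assuming they're haploid, cross to wild type and dissect tetrads. Reappearance of ts spores indicates a separable suppressor, with about a quarter expected for a single unlinked one. Growth at 37 that's readily lost after permissive passage suggests aneuploidy, which genome sequencing coverage will reveal. An extragenic suppressor could tell you something useful about your gene.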